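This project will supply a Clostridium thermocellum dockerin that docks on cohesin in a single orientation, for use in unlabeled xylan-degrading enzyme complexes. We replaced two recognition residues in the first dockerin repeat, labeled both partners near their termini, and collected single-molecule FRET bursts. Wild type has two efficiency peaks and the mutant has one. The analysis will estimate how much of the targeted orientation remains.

Our estimate will come from unlabeled mutant. A terminal dye can disfavor one orientation enough to make a weak mutation appear complete while wild type keeps both peaks, so the targeted orientation may remain the majority.

We will therefore pull labeled and unlabeled mutant complexes by force spectroscopy under identical conditions, after confirming that whole traces distinguish the orientations. For each targeted fraction f, we will calculate f/(1−f) and report the labeled-to-unlabeled ratio as dye bias. Until then, the residual fraction will be recorded as unresolved.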